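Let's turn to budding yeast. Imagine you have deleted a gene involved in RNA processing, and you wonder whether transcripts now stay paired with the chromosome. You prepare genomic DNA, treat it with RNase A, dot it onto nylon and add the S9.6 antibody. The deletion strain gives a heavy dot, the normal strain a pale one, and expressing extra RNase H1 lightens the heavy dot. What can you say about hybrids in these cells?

A dot darkens with everything the antibody binds, and this antibody binds RNA duplexes as well as hybrids. Folded RNA travels with your DNA, and RNase A tends to spare its paired regions.

You will object that the rescue settles it. But changing an enzyme in a living cell can change its RNA population too. In bacteria, the double-stranded RNA signal can itself climb in a mutant and subside on rescue. Whether your yeast behaves that way is something you must test.

So set up two tubes per strain, each with 300 nanograms of DNA and about two units of RNase III in its buffer. That clears the RNA duplexes. Put RNase H in the second tube as well. Allow three hours at 37°C, clean up with phenol/chloroform and ethanol, and probe equal amounts together.

First dot minus second dot is that strain's hybrid signal. The second should practically vanish, and if it doesn't, digest harder. A third tube without enzymes reveals how much RNA contributed. Until you have those differences, all you have measured is S9.6-reactive material.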